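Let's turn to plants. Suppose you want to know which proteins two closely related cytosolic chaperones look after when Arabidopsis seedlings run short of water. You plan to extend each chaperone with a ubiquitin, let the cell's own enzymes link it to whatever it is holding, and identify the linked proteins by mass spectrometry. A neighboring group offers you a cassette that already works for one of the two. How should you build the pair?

Build both with K48R ubiquitin, meaning that arginine replaces lysine 48, even if you have to remake the gift.

Why bother, when the cassette works? Because tolerance of wild-type ubiquitin does not carry over between relatives. Human HSP70 and HSC70 are about 85% identical, yet wild-type ubiquitin leaves the first usable and costs the second virtually its entire partner list. We think lysine 48 starts a chain that marks the bait and its cargo for the proteasome. Arginine cannot accept that chain. So be especially wary of any bait whose normal job includes handing proteins over for disposal. Otherwise you could announce that one chaperone does nothing during drought, when your construct produced the silence.

Make your inactive controls from the same K48R fusions by deleting the final two glycines, and check that only the active versions give a ladder on a blot.

The evidence comes from one human cell line, and the mechanism is an inference. In your seedlings, you could compare wild-type and K48R ladders with and without brief proteasome inhibition. That check is sensible, though unvalidated.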